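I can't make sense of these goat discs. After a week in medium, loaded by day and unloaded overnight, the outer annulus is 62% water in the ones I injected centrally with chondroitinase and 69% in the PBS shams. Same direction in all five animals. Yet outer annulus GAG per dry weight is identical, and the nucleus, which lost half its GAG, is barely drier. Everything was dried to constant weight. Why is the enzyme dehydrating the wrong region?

My best bet is that the sham annulus gained water, and the enzyme reduced that gain. Fresh outer annulus is often around 60 to 65% water, so 62% may be near normal, and it can swell in medium, probably because the surrounding muscle and ligament no longer restrain it. This doesn't happen in every culture setup, so you need a fresh baseline to know which group moved.

Either way, the enzyme needn't reach the annulus to change its water content, though the mechanism is uncertain. A nucleus with half its GAG holds less pressure, so the disc loses height and more of the daily compression passes through the annulus, which could squeeze water out or restrain its swelling. Meanwhile, the nucleus carries less load and can stay fairly wet, especially after a night unloaded. Percentages also hide losses there: going from 82% to 80% means losing 12% of the water, so recalculate everything as water per dry mass.

The other contender is sampling. Depleted discs may recover differently overnight, and annulus pieces swell quickly in a rinse. Harvest at a fixed point in the cycle, take the same quadrant and depth, and weigh immediately without rinsing.

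Next time, take day zero discs from each animal, rotate spinal levels among groups, and harvest both treatments after loading and after overnight recovery. Shams above baseline with treated discs near it would indicate culture swelling, though not that the enzyme is protective. Treated discs below baseline would indicate real dehydration, and you could have both. Greater height loss in treated discs, with a water gap that widens after loading, would support load transfer. Check any displacement records you already have first. If it remains unclear, add unloaded pairs or measure nucleus pressure with a needle transducer.

If the shams are swelling, replace complete overnight unloading with about 0.1 to 0.2 MPa, adjusted to keep morning disc height steady, then recheck against day zero.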